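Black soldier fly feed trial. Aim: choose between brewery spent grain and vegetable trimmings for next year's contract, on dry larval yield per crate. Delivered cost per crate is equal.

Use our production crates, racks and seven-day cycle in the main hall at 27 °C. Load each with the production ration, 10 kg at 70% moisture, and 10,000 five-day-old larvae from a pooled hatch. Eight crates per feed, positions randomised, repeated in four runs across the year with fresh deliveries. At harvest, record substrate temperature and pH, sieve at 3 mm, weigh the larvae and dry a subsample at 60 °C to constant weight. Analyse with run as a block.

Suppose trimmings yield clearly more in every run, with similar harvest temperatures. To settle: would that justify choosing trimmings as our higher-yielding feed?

Your measurement is the dry mass of larvae recovered on a 3 mm sieve after seven days, so the question is whether trimmings could win on that measure without giving you more usable product. Wetter larvae would inflate fresh weight, but drying to constant weight removes that advantage. Both rations also have the same mass and moisture, so each crate receives 3 kg of dry feed.

Sieving could favour one feed if small larvae fall through or residue stays behind. However, larvae too small to recover contribute little to a commercial harvest, and coarse husks would tend to flatter spent grain. Damp trimmings could cling to larvae, and gut contents could differ, but these would have to contribute substantial dry mass in every run to explain a clear lead. Gross carryover would be obvious when you weighed the larvae.

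Heat deserves the most thought. Dense larvae and microbes can warm a crate well above hall temperature, and similar readings at harvest do not exclude an earlier peak in the spent grain. That would matter if you were claiming that trimmings are nutritionally better, or extrapolating from small cups. Here you are using your own crates, racks, ration and stocking density, so any overheating, acidification or compaction is part of how that feed performs for you. Likewise, spent grain might catch up over a longer cycle, but seven days is the cycle you operate.

Variation in supply is a real concern with trimmings, and four runs with fresh deliveries across the year test it reasonably. The pooled hatch and randomised positions make larval quality or a warm rack unlikely explanations for a consistent difference.

I would go ahead as planned and, given that result and equal delivered cost, choose trimmings. I am confident that this would identify the higher-yielding feed under your current production conditions, with little risk that the advantage comes from the way you measured it.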